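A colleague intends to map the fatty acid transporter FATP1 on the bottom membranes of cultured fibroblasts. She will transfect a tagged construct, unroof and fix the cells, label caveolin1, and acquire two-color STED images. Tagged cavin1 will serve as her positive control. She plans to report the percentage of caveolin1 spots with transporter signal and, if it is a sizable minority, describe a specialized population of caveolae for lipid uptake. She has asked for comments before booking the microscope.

The preparation is suitable, but a sizable minority would not support her conclusion. Cavin1 covers almost every caveola, so it offers no guidance on interpreting a low score. In this preparation, about a fifth of caveolae overlap tagged EHBP1, which electron microscopy locates mainly at strongly curved caveolae. Nearly as many overlap one overexpressed dynamin2 mutant, which the same approach finds concentrated at clathrin sites, with little or nothing at caveolae. Spillover from adjacent clathrin is one untested explanation, and coincidence or sparse real binding are also possible. Whatever the cause, her readout gives similar answers for very different proteins.

I recommend these changes.

1. Label clathrin heavy chain in a third channel with MA1-065 from Thermo Fisher, diluted 1:2000. Its purpose is to reveal whether FATP1 sits at clathrin sites. She should not assume it improves the scoring itself.

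2. Score individual caveolae, and select several hundred across several cells that are well separated from clathrin. An edge-to-edge distance of 150 nm is a reasonable first try.

3. Score an equivalent set of caveola-free membrane patches, matched for size and distance from clathrin, with the same signal threshold. This is the most important addition, since an abundant transporter will land on some caveolae by accident.

4. Proceed if caveolae score clearly above the patches, because that surplus cannot be assigned to chance or clathrin next door. Otherwise, state that no association was detectable away from clathrin, and draw no conclusion about the overlap near it.

5. Confirm a surplus by staining endogenous FATP1 and correlating STED with platinum replica electron microscopy. The replicas and alignment take work and may miss short-lived or scant binding, but they identify caveolae by their structure.

She should book the session for three colors and keep the specialized population out of the manuscript until step 5 supports it.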